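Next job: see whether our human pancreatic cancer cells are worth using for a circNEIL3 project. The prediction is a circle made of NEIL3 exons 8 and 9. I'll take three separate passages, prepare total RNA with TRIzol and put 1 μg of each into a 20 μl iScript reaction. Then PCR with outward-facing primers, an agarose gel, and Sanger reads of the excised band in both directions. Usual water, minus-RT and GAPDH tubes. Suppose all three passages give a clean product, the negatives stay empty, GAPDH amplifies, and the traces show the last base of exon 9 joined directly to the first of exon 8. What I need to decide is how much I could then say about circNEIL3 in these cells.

If I imagine this result turning out to be misleading, the weak step would be inferring a closed circle from a junction. The controls exclude reagent contamination and direct amplification of DNA, but they cannot reveal the shape of the RNA that was copied.

Could a genomic rearrangement supply that junction? A tandem duplication spanning exons 8 and 9 could produce a linear transcript in which exon 9 is spliced to a second exon 8. It would give the same sequence, recur in every passage and leave the minus-RT tube empty, because the exact junction would only appear after splicing. However, it requires breakpoints in the particular introns flanking these two exons. Even in a rearranged cancer genome, that is a rare event, whereas back-splicing of internal exons is commonplace. With this very circle predicted beforehand, I consider duplication a remote explanation.

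I also wonder about template switching during reverse transcription, or splicing between two separate transcripts. Switching tends to occur at short repeated sequences and would be unlikely to give one clean product exactly at the annotated splice boundaries. Trans-splicing would respect those boundaries, but is generally much rarer than back-splicing. Meanwhile, iScript includes random primers, so a circle's lack of a poly(A) tail is no obstacle to detection.

I would therefore say that these cells reproducibly express RNA carrying the predicted exon 9 to exon 8 junction, which is good evidence for circNEIL3 and enough to proceed with them. Endpoint PCR would not tell me its abundance or function, and a short junction amplicon would not establish its entire internal sequence. Before describing circularity as demonstrated, I would show that it resists RNase R while linear NEIL3 is depleted, and use junction RT-qPCR to check that there is enough for knockdown experiments.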